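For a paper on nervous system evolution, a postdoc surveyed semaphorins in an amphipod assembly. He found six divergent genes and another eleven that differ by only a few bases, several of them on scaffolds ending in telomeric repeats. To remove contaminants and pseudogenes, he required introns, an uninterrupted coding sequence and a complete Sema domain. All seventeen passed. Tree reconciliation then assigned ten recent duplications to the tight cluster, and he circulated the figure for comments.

Find out how far the similarity extends around those eleven genes before keeping the ten duplications. They could be a single passenger gene in a large DNA virus that is present eleven times. Such passengers can meet all three of your criteria, and reconciliation will treat each as an amphipod gene.

Start with flank alignments and a search of known viral and repeat sequences. Where adjacent genes recur as well, collect BLASTN matches and walk a consensus outward until it ends on both sides. Annotate the entire unit, using protein profiles to detect distant viral polymerase, capsid and envelope homologs.

Next, count the unit. Divide the nonoverlapping length it matches in the assembly by its own length, and compare with half the number of junctions to host DNA. Include junctions in telomeric repeats, although that location alone proves nothing. If you get roughly eleven viral copies, confirm that each semaphorin sits within one. List those separately, flag uncertain fragments, and reconcile again after screening the other species. Any copies in ordinary host surroundings remain candidates for alleles or true duplicates.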